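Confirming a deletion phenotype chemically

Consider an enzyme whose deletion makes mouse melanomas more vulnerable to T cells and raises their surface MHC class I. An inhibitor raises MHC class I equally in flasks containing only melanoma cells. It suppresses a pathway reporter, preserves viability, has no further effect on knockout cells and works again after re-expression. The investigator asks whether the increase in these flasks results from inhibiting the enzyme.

In an animal, an inhibitor also reaches leukocytes and their precursors. It can therefore match a deletion's growth effect while moving infiltration the opposite way. Reports of this are mixed, and any later animal work should check it directly.

These flasks contain no leukocytes, and the question concerns the melanoma cells themselves. The usual analysis applies. Subtract background fluorescence, divide the treated signal by the vehicle signal for each genotype, and compare across independent cultures. An increase that disappears with deletion and returns with rescue supports action through the enzyme.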